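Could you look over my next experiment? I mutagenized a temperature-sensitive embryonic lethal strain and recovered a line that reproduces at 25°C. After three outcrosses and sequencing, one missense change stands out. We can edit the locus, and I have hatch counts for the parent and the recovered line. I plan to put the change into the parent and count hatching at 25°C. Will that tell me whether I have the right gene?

Your line was selected at 25°C with its whole mutagenized genome, and three outcrosses may have retained variants that help it survive. Without them, a real suppressor can improve function yet leave nearly every embryo dead. You should therefore also test slightly cooler conditions, where even half a degree can expose rescue.

First, lower the parent's temperature from 25°C in 0.5°C steps until survivors appear. Commit to that temperature, 25°C and the steps between before scoring any edits. Meanwhile, make independent knock-ins in the parent, revert the change in your isolate, and put it into wild type to measure its cost.

Run these beside the parent and isolate at every step, with identical shift timing and a thermometer at the plates. Divide hatched embryos by embryos laid for each mother, compare within temperatures, and report them all.

Rescue confined to the cooler steps indicates a partial suppressor, while loss of rescue after reversion shows that your isolate needs it. Drop the candidate only if reversion changes nothing and the knock-ins fail even where parental survival begins.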